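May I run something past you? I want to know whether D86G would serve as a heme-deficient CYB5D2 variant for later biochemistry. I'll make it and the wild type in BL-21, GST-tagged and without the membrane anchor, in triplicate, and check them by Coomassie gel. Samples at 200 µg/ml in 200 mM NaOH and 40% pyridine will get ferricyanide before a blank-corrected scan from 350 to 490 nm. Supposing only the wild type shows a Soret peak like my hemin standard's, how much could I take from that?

In 200 mM NaOH and 40% pyridine, the protein unfolds and releases any noncovalently bound heme into the solvent, where pyridine and hydroxide replace the protein's ligands. Ferricyanide then puts the iron in the ferric state. So your scan measures how much heme came through purification with the protein, in a common chemical form that can be compared with the hemin standard.

I do wonder about the GST, since some GSTs can bind porphyrins. But both constructs carry the same tag at the same concentration. If GST were bringing along appreciable heme, D86G would show a peak too, and in your scenario it doesn't. Could the tag change the oxidation state or the shape of the spectrum? Hardly, once the protein is denatured and the ferricyanide has set the oxidation state. The tag would have to cause a defect only in the mutant, and there is no particular reason to expect that from a separately folding fusion partner.

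Is there enough material for an absent peak to mean something? Taking the fusion as roughly 50 kDa, 200 µg/ml is about 4 µM. Full occupancy would give a Soret absorbance of roughly a few tenths in a 1 cm cell, so even partial loading should be visible. A clear wild-type peak confirms that the bacteria supplied enough heme and the assay worked.

With comparable full-length bands on the gel and the same outcome in all three preparations, you could conclude that soluble wild-type CYB5D2 co-purifies with heme and that D86G greatly reduces or abolishes this. Use the hemin standard to express the wild type as heme per protein and the mutant as below your detection limit. That is a good basis for using D86G as your heme-deficient variant.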